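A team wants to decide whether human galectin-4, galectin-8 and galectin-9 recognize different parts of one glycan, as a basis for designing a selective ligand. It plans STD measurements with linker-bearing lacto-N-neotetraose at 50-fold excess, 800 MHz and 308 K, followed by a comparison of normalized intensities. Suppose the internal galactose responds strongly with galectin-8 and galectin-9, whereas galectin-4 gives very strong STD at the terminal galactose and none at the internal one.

Question 1. Can the team base its design on galectin-4 ignoring the internal galactose?

No. Galectin-4 broadens this residue so severely that it gives no STD, even at this excess. STD is the difference between two spectra, and when a signal is lost in noise that difference is unmeasurable rather than zero. Normalization conceals the gap by assigning 100% to a surviving proton. The three maps would therefore suggest a difference in recognition that the missing signal cannot show.

Question 2. What must be done before the proteins are compared?

Record a 1D proton spectrum of the ligand alone, then one with each galectin at the STD ratio. Keep buffer, temperature and field the same, and omit the relaxation filter because it suppresses broad signals. Overlay each mixture on the free ligand and look for particular signals that broaden markedly or vanish only with protein. Where they do, distrust that protein's whole percentage map. Every protein needs its own overlay, since galectin-8 and galectin-9 give usable maps under the very conditions in which galectin-4 does not.

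Question 3. How should the comparison be presented, and what does it mean for the design?

Compare galectin-8 and galectin-9 by percentages. For galectin-4, a workable approach is a qualitative map. Mark the selectively broadened protons as probably involved, and use a separate mark for clear STD. Leave signals already broad in the free ligand undetermined, since their width is not evidence of binding.

This reading suggests that both galactoses participate in binding galectin-4. The broadening could come from only a minor complex, with the terminal galactose the main site, and percentages cannot rank the two. The team should list the internal galactose as a probable galectin-4 contact and drop any design argument that rests on its missing STD.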